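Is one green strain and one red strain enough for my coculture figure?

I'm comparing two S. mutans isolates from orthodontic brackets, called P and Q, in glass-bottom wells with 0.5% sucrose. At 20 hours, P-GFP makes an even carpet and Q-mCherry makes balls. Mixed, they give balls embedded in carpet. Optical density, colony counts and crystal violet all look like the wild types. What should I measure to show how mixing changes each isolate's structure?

First find out whether Q makes balls without that construct. An mCherry construct can turn one clinical isolate from a lawn into aggregates while another looks the same in either color. Your three checks measure quantity, and architecture can change substantially without moving them.

1. Make P-mCherry and Q-GFP, so that you have each isolate in each color. This is the essential addition, because a label behaving well in P tells you nothing certain about Q.

2. Grow those four and both wild types in separate wells under your usual conditions. Do at least three independent experiments.

3. Take confocal stacks at five or more spots per sample. Give everything the same counterstain, spectrally clear of both proteins, so that wild types and tagged strains are measured alike. Include fluorescent dextran to see glucan. Record carpet versus balls, surface coverage, aggregate size and thickness.

4. Drop any tagged strain that repeatedly differs from its wild type by more than replicates differ from each other. When red and green disagree, the wild type settles it. GFP can fail too.

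5. Pick your colors. If only Q-mCherry fails, use P-mCherry with Q-GFP and leave your old mixture out entirely, since averaging it in would retain the artifact. If everything passes, grow both reciprocal mixtures and check that Q makes the balls in both. If no acceptable pair remains, try another reporter or vector.

6. Grow your chosen strains alone and at 1:1, with the same total inoculum. Measure each one's height, volume per area and overlap with its partner. Look at side views as well as projections, and compare each mixed population with that exact tagged strain alone.

I wouldn't abandon mCherry on principle. Support for this effect is limited and qualitative, and another part of the construct, such as the resistance marker, could be responsible. The wild-type comparisons and reciprocal mixtures are sensible precautions rather than proven fixes.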